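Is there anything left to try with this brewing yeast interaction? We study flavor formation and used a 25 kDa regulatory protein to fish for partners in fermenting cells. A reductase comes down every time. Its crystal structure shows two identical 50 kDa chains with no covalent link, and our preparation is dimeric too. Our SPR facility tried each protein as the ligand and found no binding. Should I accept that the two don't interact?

Not yet, because you have only tested assembled reductase. The regulator might grab single chains in the extract at the patch where a second chain normally sits. That patch is covered in your dimer in either setup. The key is to strip off one chain on the chip, see the signal halve, and try again.

1. If you can, separate untreated extract by size exclusion and track the reductase by mass spectrometry. Material around 50 kDa points to free chains.

2. Amine-couple a small amount using light activation, so that most dimers are anchored by only one chain. Record the level.

3. Run regulator at roughly 0.05–25 µM, plus the opposite orientation, without acid regeneration.

4. If neither binds, expose the reductase to 10 mM glycine for 30–60 seconds and switch back to running buffer. Start at pH 3 and approach pH 2 only as far as required.

5. Make sure the immobilized signal levels off at 50%. Losing less suggests surviving dimers, extra anchors, or chains that separated during coupling.

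6. Rerun the regulator concentrations. For one site per chain, Rmax equals the remaining signal times regulator mass divided by chain mass, which for you is half the remaining signal.

7. Exclude stickiness by flowing unrelated proteins over this surface, and regulator over an unrelated acid-treated protein. Separately, screen reductase peptides of 15–20 residues at 20 µM over immobilized regulator, then titrate. Compare peptides from the interface with ones from elsewhere.

Keep the hit if either form binds specifically and with concentration dependence, and say which form. Let it go if both intact setups and confirmed monomer all fail. If you cannot confirm dissociation, the question stays open.

The evidence for this is thin, and nobody can give you the odds for your pair. It also fails for chains that unfold irreversibly, and a positive proves neither native folding nor any role during fermentation.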